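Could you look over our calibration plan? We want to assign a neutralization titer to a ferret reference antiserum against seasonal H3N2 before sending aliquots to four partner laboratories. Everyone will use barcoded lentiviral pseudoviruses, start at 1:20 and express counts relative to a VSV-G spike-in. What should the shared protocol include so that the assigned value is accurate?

Require evidence that the antiserum leaves the spike-in alone. Ferret sera reportedly suppress VSV-G lentivirus but spare its RdPro-enveloped counterpart. With a suppressed standard, every laboratory could agree on a titer that is too low.

Try RdPro first, or VSV-G if that is all you hold. Titrate the antiserum, in its final preparation, against that virus in duplicate from 1:20, beside serum-free wells. If infection declines, test the other envelope. Write into the protocol only a standard that holds its serum-free level at every dilution.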